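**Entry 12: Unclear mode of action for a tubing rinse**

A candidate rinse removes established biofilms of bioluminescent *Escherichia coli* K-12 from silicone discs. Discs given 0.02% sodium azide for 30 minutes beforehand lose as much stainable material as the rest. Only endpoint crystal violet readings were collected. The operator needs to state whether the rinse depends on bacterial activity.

**Likely cause:** The cells may never have been arrested. Preservative doses can fall short by thirtyfold or more, and inhibition reverses when azide is withdrawn.

**Remedy:** Place colonized discs in assay medium containing 0.5–10% (w/v) azide, including an azide-free set, and measure light at 15-minute intervals. Select the mildest exposure that maintains background throughout the test. A provisional starting point is 6% for 2 hours, but this comes from limited *Salmonella* evidence and may not transfer.

Divide pretreated discs among rinse plus azide, vehicle plus azide, rinse alone, and vehicle alone. Confirm that the azide groups stay dark. Stain at 2 and 4 hours, expressing each blank-corrected reading as a percentage of its matched vehicle.

**Interpretation:** Azide itself must leave the film attached. Removal that is blocked by azide and restored by withdrawal points to active cells. Removal during sustained darkness suggests independence from metabolism. No removal in either condition is inconclusive, so check viability and rinse potency.

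**Caution:** Azide is acutely toxic. Weigh it in a fume hood and wash discs before any acid contact.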